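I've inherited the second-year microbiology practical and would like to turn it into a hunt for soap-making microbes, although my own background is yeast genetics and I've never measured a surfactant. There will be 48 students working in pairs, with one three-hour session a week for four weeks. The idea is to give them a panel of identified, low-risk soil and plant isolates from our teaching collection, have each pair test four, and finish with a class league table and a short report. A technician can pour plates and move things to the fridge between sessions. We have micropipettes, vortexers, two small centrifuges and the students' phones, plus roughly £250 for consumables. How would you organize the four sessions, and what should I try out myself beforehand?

I'd use drop collapse, oil spreading and emulsification, ranking on oil spreading. Twelve isolates gives you eight independent tests of each.

1. In week one, practise with water and an SDS dilution series, then streak four coded isolates per pair.
2. In week two, inoculate 5 ml LB cultures in loosely capped 50 ml tubes. Grow for two to three days at 28°C, ideally shaken, then have the technician refrigerate them.
3. In week three, spin down cells in shifts. Photograph 20 µl supernatant drops on Parafilm beside a ruler. For oil spreading, float 20 µl vegetable oil on 30 ml water in a Petri dish, add 10 µl supernatant and measure the clearing. Do both in triplicate, with sterile broth and 1% SDS controls. Vortex 2 ml each of supernatant and oil for two minutes.
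4. In week four, measure the surviving emulsion as a percentage of total height, pool results and draft reports, discussing why the assays disagree.

Beforehand, run the whole panel on this exact schedule, including refrigeration. Aim for three strong producers, some intermediates and some negatives, trying Bacillus subtilis and Pseudomonas fluorescens first. Check that broth alone scores low, and freeze good supernatants as spares.

Spend the money on tips, tubes and disposable dishes, since detergent on washed glassware gives false positives. Colouring the oil with paprika makes clearings easier to photograph.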